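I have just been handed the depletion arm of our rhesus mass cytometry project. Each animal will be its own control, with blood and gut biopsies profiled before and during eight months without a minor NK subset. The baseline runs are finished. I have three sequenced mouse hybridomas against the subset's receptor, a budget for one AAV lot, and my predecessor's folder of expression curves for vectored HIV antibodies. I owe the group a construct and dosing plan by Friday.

The curves in that folder arose from macaques expressing antibodies with exceptionally heavy somatic mutation, which correlates with anti-drug antibodies (ADA). Their early crashes tempt me to graft our mouse frameworks or add immunosuppressants. But grafting could cost affinity, and drugs would confound every before-and-after comparison. Mouse variable domains can support about nine months of depletion with neither, so I will pilot a plain chimera.

1. I will leave the variable domains untouched, preferring the good binder closest to its germline.
2. I will fuse them to rhesus constant regions, using IgG1 with half-life-extending LS substitutions and a C-terminal heavy-chain tag.
3. My cassette needs a CMV enhancer/chicken beta-actin promoter, furin-P2A between the chains, and three miR-142 target sites in the 3′ untranslated region to limit expression in antigen-presenting cells.
4. I will compare native and codon-optimized versions of each chain, take the best-expressing pair, and recheck binding.
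5. I need AAV9-seronegative animals whose receptor allotypes all bind.
6. Each gets AAV9 at 3 × 10^12 genome copies/kg over six intramuscular sites, with no immunosuppression.

I should expect blood targets to nearly vanish in about two weeks, with less complete clearance from gut. Serum antibody should crest around week six and settle in the tens of µg/mL, varying widely. A small ADA bump near that crest is no reason to stop. I will revisit grafting or drugs if climbing ADA coincides with collapsing antibody and returning cells.

A masked receptor fools a mass cytometer just as it fools a flow cytometer, so I need a metal-labeled anti-tag reagent to reveal coated survivors. I must also follow receptor-positive CD8 T cells.

These expectations rest on one antibody in a few animals whose SIV infection may have softened ADA. My pilot should therefore run the full eight months in uninfected animals.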